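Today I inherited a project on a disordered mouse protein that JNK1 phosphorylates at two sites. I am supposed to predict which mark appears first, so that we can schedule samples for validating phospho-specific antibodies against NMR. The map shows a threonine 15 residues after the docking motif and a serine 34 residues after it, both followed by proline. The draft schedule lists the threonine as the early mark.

The nearer site is a threonine, and that makes me doubt the schedule. Both sites lie about 13 to 43 residues downstream, where JNK1 cares little about distance. Position would matter greatly if one were upstream and therefore suppressed. Here I expect the serine to lead, unless the threonine has better flanks. I will fit both NMR curves to p(t) = 1 − exp(−kt) and schedule around the larger k. Since the evidence is narrow and labs disagree, I will also exchange the acceptors to test my explanation.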